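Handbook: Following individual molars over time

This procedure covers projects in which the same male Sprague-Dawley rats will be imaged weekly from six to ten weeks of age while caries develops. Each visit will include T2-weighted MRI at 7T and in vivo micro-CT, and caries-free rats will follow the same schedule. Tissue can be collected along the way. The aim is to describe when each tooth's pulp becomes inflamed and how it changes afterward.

1. Never date onset from the first bright horn. Sound horns in this rat model are nearly always bright without inflammation, and are bright as early as four weeks. Expect that in serial scans too. Horn-only signal leaves pulpitis neither confirmed nor ruled out.

2. Restage by micro-CT at every visit as middle-third dentin, inner-third dentin or exposed, because the reading depends on depth.

3. Hold MRI settings constant and compare with that week's sound rats, so that age is matched. Under a deep unexposed lesion, record clearly wider coronal brightness as inflammation. This visual comparison is serviceable, though of unproven accuracy, and its first positive week may come after true onset.

4. When signal fades around a new exposure, do not log improvement. Such dark areas coincide with dense inflammatory cells, and inflammation reaches beyond them.

5. Reserve extra animals for CD43 and CD68 staining at the early visits, since mildly inflamed horns resemble healthy ones. Use those sections to judge the cohort's early disease, and grade final severity histologically.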